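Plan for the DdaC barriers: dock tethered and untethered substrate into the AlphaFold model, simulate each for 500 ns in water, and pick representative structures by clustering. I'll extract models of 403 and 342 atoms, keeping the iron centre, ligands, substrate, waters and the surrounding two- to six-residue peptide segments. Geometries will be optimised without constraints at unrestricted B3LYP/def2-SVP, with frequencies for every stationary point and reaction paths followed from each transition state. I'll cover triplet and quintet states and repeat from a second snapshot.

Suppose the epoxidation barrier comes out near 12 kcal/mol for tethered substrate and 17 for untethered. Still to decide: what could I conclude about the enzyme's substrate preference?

A 5 kcal/mol gap corresponds to a rate ratio of roughly several thousand at room temperature. Both barriers use the same method on the same reaction, so much of the functional's error should cancel.

Could the unconstrained fragments drift enough to create that gap? They would have to rearrange substantially, and differently in the two models. Clusters of 340–400 atoms retain much of the hydrogen bonding and packing around the iron, which usually limits movement. Following each reaction path also ties the transition state to its own reactant, so general relaxation is not counted as part of the barrier. A chance rearrangement is unlikely to recur from the second snapshot, and any gross movement will be obvious on overlaying the starting structure. I see no reason to change the plan.

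With that gap in the lowest pathways from both snapshots, I can conclude that the calculations favour epoxidation of the tethered substrate, supporting it as DdaC's preferred substrate. This is a predicted kinetic preference at the epoxidation step, with the direction firmer than the exact ratio.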